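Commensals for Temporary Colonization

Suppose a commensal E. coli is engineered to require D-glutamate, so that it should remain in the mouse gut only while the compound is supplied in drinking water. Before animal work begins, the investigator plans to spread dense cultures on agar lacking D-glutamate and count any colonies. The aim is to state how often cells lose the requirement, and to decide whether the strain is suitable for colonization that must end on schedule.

Measure escape on two media, LB and L-form-like (LFL) agar, and base the claim on whichever confirmed frequency is higher. The reason comes from a related safeguard. In certain E. coli strains requiring D-alanine and diaminopimelate, colonies that grow without D-alanine are roughly tenfold more common on LFL than on LB. Whether a D-glutamate requirement behaves similarly is unknown, and plating on LB alone cannot reveal it.

To prepare LFL, autoclave brain-heart infusion at 75.2 g/L with agar at 20 g/L. Autoclave a separate solution of 200 g/L sucrose and 10 mM MgSO4, then combine equal volumes. Pour each medium with and without D-glutamate, using a concentration that supports full growth of the strain.

Grow several independent cultures to stationary phase and wash them. Divide each culture between the media, spreading dense samples on selective plates and dilutions on supplemented ones. Incubate at 37°C and recount until the numbers stop rising. For each medium, calculate:

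Escape frequency = selective colonies per mL of culture ÷ supplemented colonies per mL of culture.

When no colonies appear, report a 95% upper bound of 3/N, where N is the number of viable cells plated.

Next, restreak several colonies on the same selective medium and on its supplemented counterpart, allowing time for slow growth. Those that regrow without D-glutamate count as escapees on that medium, whatever the mechanism. Those that regrow only with it are residual growth and leave the tally. Report the results for both media.

Neither agar is certain to catch every escapee or to predict behavior in the gut. An E. coli strain requiring only diaminopimelate, for example, can escape and colonize germ-free mice. Therefore, run a pilot in the intended mice, withdraw D-glutamate, and follow fecal counts on supplemented and selective plates. Adopt the strain if its higher confirmed frequency meets the project's limit and it clears on schedule.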